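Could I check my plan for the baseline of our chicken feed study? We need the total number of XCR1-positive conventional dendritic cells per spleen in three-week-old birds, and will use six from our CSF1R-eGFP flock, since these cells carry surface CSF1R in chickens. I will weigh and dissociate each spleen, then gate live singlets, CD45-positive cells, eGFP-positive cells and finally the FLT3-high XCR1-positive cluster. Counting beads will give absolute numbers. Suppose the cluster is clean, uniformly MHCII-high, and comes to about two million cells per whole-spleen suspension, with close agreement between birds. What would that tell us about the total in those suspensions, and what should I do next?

A three-week-old spleen weighs a few hundred milligrams and should release a few hundred million leukocytes, so two million dendritic cells would be around one percent. That is believable, but so would twice as many be, and plausibility cannot tell us whether we have counted them all.

FLT3, XCR1 and uniformly high MHCII make mistaken identity unlikely. A few thousand bead and cell events put counting error near a few percent. Dissociation could leave many cells behind, but that affects extrapolation to the intact organ, and here we are asking about the suspensions.

The potentially large loss is at the eGFP gate, which we apply before looking at the defining markers. Surface CSF1R reflects the endogenous gene, whereas eGFP reflects a transgene driven by selected regulatory elements. Those need not agree in every lineage, and a reporter that is bright in macrophages could be dim or silent in some dendritic cells. If half fell below the gate, we would count two million out of four, and the remainder would still form a clean cluster. Birds carrying the same construct would probably lose similar fractions, so their agreement would not expose the problem.

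Fortunately, the excluded events will already be in the files with FLT3 and XCR1 measured, so recovering them takes no more birds.

We could be confident of about two million eGFP-positive XCR1 dendritic cells per suspension, which is a lower bound on the total. Incomplete reporter labeling is a real risk of unknown size. Next, we should regate the same files from live CD45-positive singlets directly to FLT3-high XCR1-positive cells, regardless of eGFP, and use that bead-corrected count as the baseline.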